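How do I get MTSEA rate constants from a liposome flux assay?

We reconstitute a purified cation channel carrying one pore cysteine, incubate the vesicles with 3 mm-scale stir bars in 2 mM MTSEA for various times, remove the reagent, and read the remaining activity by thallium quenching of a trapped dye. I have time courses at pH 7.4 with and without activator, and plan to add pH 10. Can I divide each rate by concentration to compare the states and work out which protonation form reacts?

That division works only if rate is proportional to concentration, which you have yet to test. Millimolar MTSEA can nearly saturate modification in a pore, apparently because bound reagent waits for a slow rearrangement that exposes the thiol. Losing nine tenths of the active form may then merely halve the rate, while making more thiolate gains little. A flux readout is subject to the same limit.

1. Most importantly, add a much lower total concentration, such as 0.1 mM, at every pH. Dilution at constant pH reveals saturation without changing the chemistry.
2. Consider pH 9.5, which lowers the charged form tenfold from pH 7.4, whereas pH 10 lowers it thirtyfold. For 2 mM at pH 9.5, provisionally double your present time constant and incubate for four to five times that. Extend any series that has not leveled off, replenishing the reagent because it hydrolyzes.
3. Pair each time point with a mock incubation to correct for activity loss. Keep removing reagent before reading, to exclude reversible block. Trap cysteine inside the vesicles to scavenge MTSEA that crosses the bilayer, bearing in mind that this small reservoir can run out.
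4. Measure the final mixture's pH. Calculate f = 1/(1 + 10^(pH − 8.5)), then multiply the total by f for the charged concentration and by 1 − f for the neutral one.
5. For each species, fit τ = a + b/C, keeping the two channel states separate. The intercept a is the minimum time constant, and b/a is the concentration giving half the maximal rate.
6. Prefer the species that brings all conditions onto one rising line. Inspect their order too, as the weakest solution can dominate the regression. If both fail, look into cysteine ionization, hydrolysis and effects of pH on gating.
7. To compare states, dilute until both rates respond and verify that their ratio holds. Then set that ratio against the change in open probability.

Support for this behavior is narrow and the mechanism is unproven, so determine a and b at every site. If a is negligible, your simple division is fine.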